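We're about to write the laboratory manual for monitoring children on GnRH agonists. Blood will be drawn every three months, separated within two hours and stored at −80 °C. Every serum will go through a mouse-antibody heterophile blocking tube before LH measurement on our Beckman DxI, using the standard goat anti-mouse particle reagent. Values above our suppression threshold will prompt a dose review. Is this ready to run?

One step needs changing. You have a precautionary additive upstream of a reagent designed to bind that very class of molecule. In such an arrangement the precaution can generate its own error, and if only treated material is measured, nothing reveals it.

Your additive is mouse antibody, and the binder is the anti-mouse coating on the particles. Their interaction is probably behind the falsely high LH values that these tubes can cause on the DxI. A well-suppressed child could therefore appear to be escaping treatment and receive an unnecessary dose increase.

Take routine blocking out of the manual. Although most sera hardly shift, something like one in four may double or worse, with extremes around 40-fold. That proportion rests on limited evidence and may differ in your patients, but the scatter means that raising the threshold won't solve the problem. Nor would a satisfactory trial with one control serum clear the procedure.

Measure untreated serum, and keep a spare aliquot. When LH conflicts with the examination, send that aliquot to another platform, such as Roche Cobas, and allow for the usual difference between methods. If anyone subsequently tries a blocking tube, require treated and untreated results from both instruments, and specify that a Beckman-only increase must never guide dosing.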